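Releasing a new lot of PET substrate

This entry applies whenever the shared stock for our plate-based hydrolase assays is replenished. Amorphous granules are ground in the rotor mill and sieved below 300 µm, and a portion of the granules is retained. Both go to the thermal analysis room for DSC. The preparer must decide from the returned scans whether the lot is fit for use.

A lot approved on crystallinity alone may be wrongly labeled as easy to digest. Grinding can make mobile amorphous PET rigid and more enzyme-resistant while crystallinity stays put.

1. Mill cold after pre-freezing in liquid nitrogen, to limit frictional heating.
2. Request calibrated, triplicate first heatings (5–10 mg, 0–300 °C, 10 °C/min), because second heatings lose the processing history.
3. Measure the glass-transition step, because it alone reports mobile material. ΔCp is the midpoint gap between extrapolated, peak-free baselines (W/g), divided by 0.167 K/s.
4. Record mobile = ΔCp/(0.405 J/(g·K)), crystalline = (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and rigid = 1 − mobile − crystalline, so that all the polymer is accounted for.
5. Release only lots matching the granules within three percentage points for crystalline and five for mobile and rigid. Refine these provisional limits from replicates, since small baseline errors matter.
6. When establishing limits, check that hydrolysis tracks mobile content in equally sieved chilled and uncooled powders, because DSC can miss surface damage.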